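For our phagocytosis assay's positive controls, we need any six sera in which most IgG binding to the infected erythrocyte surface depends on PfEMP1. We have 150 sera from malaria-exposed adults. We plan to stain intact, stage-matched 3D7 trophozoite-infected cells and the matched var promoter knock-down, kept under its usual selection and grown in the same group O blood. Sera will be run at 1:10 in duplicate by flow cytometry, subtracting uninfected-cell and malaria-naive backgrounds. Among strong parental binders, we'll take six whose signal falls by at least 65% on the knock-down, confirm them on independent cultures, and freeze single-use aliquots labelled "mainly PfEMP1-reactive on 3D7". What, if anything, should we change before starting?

You need six sera out of 150, a yield of just four percent. If only a third bind the parent strongly, about one in eight of those must pass. Since PfEMP1 is expected to be the dominant surface target in exposed adults, that leaves plenty of room. Missing good sera costs you little, so the errors that matter are those that would admit a wrong one.

The knock-down may retain some PfEMP1, but antibody binding to that remainder would shrink the fall. Staining at 1:10 could compress the difference for very strong sera, which again mostly loses candidates. Likewise, your 3D7 culture displays only part of its var repertoire, but you are selecting sera that recognize what it does display.

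A false pass would require the knock-down to lose binding for another reason. Younger parasites or different donor cells could do that, but you have matched stage and blood and are subtracting the relevant backgrounds. Drug selection or drift might alter other surface antigens, such as RIFINs, so consider how large that change would have to be. If a serum were only 40% PfEMP1-directed, its remaining binding would have to drop by over 40% as well to reach your threshold. Even a half-and-half serum needs an additional 30% loss. That is possible, but nothing you describe suggests it.

Measurement noise could push a borderline serum over the line, particularly when you are picking from many. However, strong binders sit well above background, duplicate errors should be small beside the fifteen-point margin between your cutoff and a simple majority, and a lucky result is unlikely to recur on independent cultures. Your label also stays within the evidence, since it specifies 3D7 and says mainly rather than exclusively.

I would start as planned, with no changes. The confirmation you have already included addresses the likeliest source of a false pass, and I am fairly confident you will finish with six sera that meet your requirement.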